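When you score an individual's EEG for a frequency-following response (FFR) to an amplitude-modulated tone, a healthy listener occasionally passes at the upper sideband but not at the carrier. Testing only the carrier reports that person as a non-responder. The sideband cannot replace the carrier, though, because it is detected less often.

The evidence is slim. It comes from the 260-Hz upper sideband of a fixed-polarity 220-Hz tone, fully modulated at 40 Hz, in healthy adults. With a 440-Hz tone modulated at 80 Hz, expect the carrier to suffice. The pattern isn't established for lower sidebands, other tones or patients, so check in your own setup.

**Why it happens**

A carrier fc sinusoidally modulated at fm contains fc, fc − fm and fc + fm. Neural phase locking to any of them is an FFR. Why some people pass only at a sideband is unknown. They may encode it more strongly, with their weak carrier response lost in noise. Alternatively, the pattern may come from the detection test.

**What to do**

1. List the carrier and both sidebands before examining responses. Drop any that coincide with mains harmonics: for the 220-Hz tone, 60-Hz mains excludes 180 Hz. Analyze the envelope response at fm separately.
2. Average trials in the time domain, then take the spectrum. Averaging about 1,140 accepted trials of a 450-ms tone at Fz is workable. If polarity alternated, subtract the two polarity averages, since adding them cancels both carrier and sidebands.
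3. Test the carrier and each remaining sideband, using the same rule for everyone. One workable test subtracts the resting power spectrum, compares each bin with the mean of the others by permutation, and looks for a significant peak within ±2 Hz of each target.
4. Extra targets give noise more chances to pass, so run the whole carrier-or-sideband rule on separate, matched silent epochs. If it passes more often than your intended false-positive rate, tighten it.
5. Record with the insert earphone's tube clamped. Electrical leakage from the stimulus also contains sidebands, so a peak that survives clamping cannot be counted as neural.

**The decision**

Count a response at either the carrier or a sideband that clears these checks, and report which passed. Don't call a healthy listener abnormal for a sideband-only result. If nothing passes, review the noise and trial count, then report "not detected," which does not establish impairment.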